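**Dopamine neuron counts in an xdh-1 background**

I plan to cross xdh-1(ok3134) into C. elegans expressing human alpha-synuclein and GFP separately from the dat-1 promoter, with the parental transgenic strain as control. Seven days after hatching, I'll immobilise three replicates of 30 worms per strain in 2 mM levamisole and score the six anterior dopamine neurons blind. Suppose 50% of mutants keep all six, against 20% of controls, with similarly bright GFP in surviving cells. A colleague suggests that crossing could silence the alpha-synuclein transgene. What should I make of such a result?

Your colleague's concern is reasonable, since repetitive transgenes can lose expression after crossing, and less alpha-synuclein would look like protection. However, the two constructs share a promoter and, if made in the usual way, sit in one integrated array. Silencing strong enough to raise intact worms from 20% to 50% should therefore dim GFP too. Scoring only survivors could hide some variation, but silencing would make the rescued cells the dim ones, or make them vanish and count as lost. Similar brightness with more visible neurons argues against it. Selective loss of alpha-synuclein remains possible, but is unlikely unless the constructs are at separate loci and one segregated away.

I also considered whether levamisole could treat the strains differently. It contracts body muscle through nicotinic receptors, which can shorten the head and kink dendrites. To create your difference, though, it would have to erase or conceal neurons in about 30% more of the control worms within minutes. A brief 2 mM exposure is very unlikely to do that, whereas the degeneration has had days to develop.

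The mutation itself could affect the image, because losing xanthine dehydrogenase can produce autofluorescent xanthine deposits. These are mainly associated with the gut, however, and would hardly pass for CEP or ADE neurons with their characteristic positions and processes.

I would read the result as evidence that the xdh-1 mutant background protects against alpha-synuclein-associated dopamine neuron loss, with about 45 of 90 worms intact against 18 of 90. Silencing is an unlikely explanation. Confirm that the deletion and transgene are homozygous when you build the strain, and measure alpha-synuclein transcript in young animals if your colleague wants direct reassurance. Rescue with wild-type xdh-1 would tie the protection firmly to that gene, although the counts alone would not identify the mechanism.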